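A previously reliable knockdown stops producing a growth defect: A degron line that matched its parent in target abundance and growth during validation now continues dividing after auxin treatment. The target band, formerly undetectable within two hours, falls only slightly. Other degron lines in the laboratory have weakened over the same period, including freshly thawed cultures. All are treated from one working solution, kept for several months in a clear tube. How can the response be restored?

Replace the auxin, which has most likely degraded. Indole-3-acetic acid (IAA) breaks down in light, and a shared solution explains why even freshly thawed lines respond poorly.

- Dissolve fresh IAA at 500 mM in DMSO and store single-use aliquots in the dark at -20 °C. Dilute on the day, typically to 500 µM. For AID2, use 5-Ph-IAA at about 1 µM instead.
- Compare fresh solution, old solution and vehicle on one line, then blot at two hours. Depletion with only the fresh solution confirms the cause.
- If both fail, buy new powder, since that can deteriorate too. If that also fails, check TIR1 expression and any shared change in medium.

For growth assays lasting several days, shield plates from light and replace the auxin medium daily.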